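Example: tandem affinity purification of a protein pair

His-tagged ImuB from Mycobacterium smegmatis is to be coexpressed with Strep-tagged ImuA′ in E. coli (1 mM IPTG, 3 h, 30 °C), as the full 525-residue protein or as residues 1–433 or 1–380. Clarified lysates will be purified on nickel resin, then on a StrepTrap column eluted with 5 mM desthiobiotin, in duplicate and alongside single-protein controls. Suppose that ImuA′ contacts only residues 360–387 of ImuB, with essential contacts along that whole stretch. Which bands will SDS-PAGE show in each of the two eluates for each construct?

I first map the constructs onto the binding site. Full-length ImuB and residues 1–433 contain all of 360–387. The 1–380 construct lacks the last seven residues of that stretch, and since these include essential contacts, it should not hold ImuA′.

Tandem purification works best with soluble proteins whose complexes survive washing, so I ask whether these mycobacterial proteins will behave that way in E. coli. ImuA′ may be poorly soluble without its partner, and the shortest ImuB might misfold. Misfolding would have to be extensive to remove ImuB from the nickel eluate, and these cuts lie in the C-terminal region, sparing the polymerase-like core. I would expect soluble protein, and the stated loss of contacts already suffices to abolish binding. Comparable ImuB recovery, ideally with gel filtration, would support that reading, while a Strep blot of the clarified lysate would show whether ImuA′ was available.

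I also wonder whether ImuA′ could reach the second column without binding ImuB, by sticking to nickel resin or travelling on nucleic acid. It would take substantial carryover to mimic a complex, which is unlikely with ordinary salt and imidazole washes, and the single-protein controls test for direct sticking. The order of the columns matters here, because free ImuA′ is discarded in the nickel flow-through.

For full-length ImuB, I therefore expect both eluates to show two bands, ImuB at roughly 56–58 kDa and the smaller ImuA′ at roughly 25–30 kDa. For 1–433, both eluates should again show two bands, with ImuB at roughly 47 kDa. In each case the nickel eluate may contain excess ImuB and host contaminants, and the Strep eluate should be cleaner. For 1–380, the nickel eluate should show ImuB at roughly 41 kDa without ImuA′, and the Strep eluate should show neither protein. ImuB alone should appear only in the nickel eluate, and ImuA′ alone in neither.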